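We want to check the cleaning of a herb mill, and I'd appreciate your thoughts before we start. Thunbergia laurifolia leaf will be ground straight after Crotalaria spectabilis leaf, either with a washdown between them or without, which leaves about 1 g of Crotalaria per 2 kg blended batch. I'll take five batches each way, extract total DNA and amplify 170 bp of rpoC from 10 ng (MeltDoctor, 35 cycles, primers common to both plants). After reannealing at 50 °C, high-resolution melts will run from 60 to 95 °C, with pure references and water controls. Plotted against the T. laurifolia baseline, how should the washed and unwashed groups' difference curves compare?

The carryover is 1 g in 2,000 g, or 0.05% by mass. Shared primers amplify both plants at roughly their starting ratio, and the MeltDoctor dye reports all duplex DNA, so Thunbergia supplies almost the whole signal. Melting analysis generally needs a minor component of around one to several percent, at least twenty times more than is present.

The handling steps could conceivably enrich it. Extraction yield, plastid copy number and primer fit might favour Crotalaria severalfold, but could equally work against it, and a twentyfold advantage is unlikely. Thirty-five cycles add product without selecting the rare sequence. Reannealing at 50 °C can put rare strands into early-melting heteroduplexes, but these would make up only about 0.1% of duplexes. Meanwhile, small differences in salts and leaf phenolics carried through extraction can shift the curves by more than that.

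Both groups should therefore lie around the T. laurifolia baseline, overlapping within ordinary scatter, even though the pure references separate and the water controls stay blank. That would say nothing about whether washing works, since unwashed batches still contain 500 mg/kg of a hepatotoxic plant. Use Crotalaria-specific qPCR, or LC-MS/MS for monocrotaline and its N-oxide, validated with blends spiked at 0.05% and below.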